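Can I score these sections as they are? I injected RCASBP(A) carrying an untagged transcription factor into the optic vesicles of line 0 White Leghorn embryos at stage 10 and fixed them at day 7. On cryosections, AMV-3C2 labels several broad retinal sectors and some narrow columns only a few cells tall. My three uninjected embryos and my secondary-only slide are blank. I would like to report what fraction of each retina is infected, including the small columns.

A hasty count of AMV-3C2 staining can include cells that the vector never reached, but that happens only when the embryo makes its own Gag. Nearly all chickens, including certified specific pathogen free stock, carry endogenous subgroup E proviruses, and some of these express p19 and p27 in patches resembling infected clones. Because expression varies among flockmates, three blank controls would settle little with ordinary eggs. You would then map infection with an antiserum or in situ probe specific to the subgroup A envelope.

Your embryos, however, are line 0, one of the rare lines bred to lack those loci. That source of Gag is absent, so your stain is a suitable marker of infection and you have no need for envelope reagents.

Go ahead as usual. Set the threshold from your uninjected sections, sample at regular intervals through each eye, and divide the p19-positive retinal area by the total retinal area. Include the narrow columns. Report one value per embryo, name the line in your methods, and check expression of the transcription factor separately.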